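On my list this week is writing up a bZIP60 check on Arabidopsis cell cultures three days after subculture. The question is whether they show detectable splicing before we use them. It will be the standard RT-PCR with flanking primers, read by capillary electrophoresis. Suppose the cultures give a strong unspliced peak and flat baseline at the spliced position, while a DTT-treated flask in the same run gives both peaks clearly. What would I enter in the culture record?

I'd want a genomic DNA comparison if I had a faint spliced-size peak to interpret, because this assay can produce one without splicing. Here there would be no peak at all, which leaves nothing to correct. The DTT flask would show that the assay can detect spliced product, and the unspliced peak would show that my culture cDNA amplified. I can read those traces as they stand. I'd enter "no spliced bZIP60 detected, positive control worked" and go ahead with the cultures.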